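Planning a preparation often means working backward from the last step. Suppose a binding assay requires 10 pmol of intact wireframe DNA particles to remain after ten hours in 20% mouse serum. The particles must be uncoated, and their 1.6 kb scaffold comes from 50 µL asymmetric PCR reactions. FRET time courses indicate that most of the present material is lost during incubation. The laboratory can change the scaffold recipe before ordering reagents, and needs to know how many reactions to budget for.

The reaction count depends on survival, so settle the scaffold chemistry first. Replace 20% of each dNTP with its α-thio form, using 160 µM normal and 40 µM modified nucleotide. The resulting phosphorothioate linkages should raise ten-hour survival from about a quarter to about half.

Do not budget on further gains from heavier substitution. Survival is greatest near 15–20%. A 35% scaffold already folds imperfectly, and a 50% scaffold folds badly and degrades readily, although PCR still supplies it. Buying more staples will not make up the loss.

The number of reactions is the required intact amount divided by the product of survival, yield per reaction and recovery through assembly. With survival of 0.5, the assay needs 20 pmol of starting particles. At 0.3–0.8 pmol of purified scaffold per reaction, allow about 25–67 reactions, then divide by your own fractional recovery.

These survival estimates rest on one geometry. Before scaling up, check a pilot batch by microscopy against unmodified particles, and measure its survival in the intended serum lot.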